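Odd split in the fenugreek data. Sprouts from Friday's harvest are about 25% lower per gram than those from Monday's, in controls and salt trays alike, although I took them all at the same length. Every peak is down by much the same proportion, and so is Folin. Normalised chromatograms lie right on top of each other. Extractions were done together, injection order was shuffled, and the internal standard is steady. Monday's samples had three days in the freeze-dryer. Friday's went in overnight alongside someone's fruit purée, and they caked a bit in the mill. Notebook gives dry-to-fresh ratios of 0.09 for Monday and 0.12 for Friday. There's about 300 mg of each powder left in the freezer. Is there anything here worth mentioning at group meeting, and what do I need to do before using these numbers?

Friday's powder is very probably just incompletely dried. If both harvests really contain 9% dry matter, a ratio of 0.12 means that a quarter of Friday's powder is water: 0.09 divided by 0.12 is 0.75, exactly the drop I see. The short, shared run, the caking and the unchanged profile all agree.

Before using the numbers, I need to do the following.

1. Recalculate per gram fresh weight, multiplying each result by that sample's own dry-to-fresh ratio. The split should vanish. This costs no powder, although it can't distinguish retained water from a real difference in dry matter.
2. Measure moisture in both sets. I'll let the tubes reach room temperature before opening, then dry about 100 mg of each at 105 °C to constant weight, cooling in a desiccator and using an analytical balance. Friday's should lose roughly 25 to 30% and Monday's only a few percent. The heated portions won't be fit for phenolic analysis.
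3. Correct each result by dividing by one minus its moisture fraction, then check that the harvests agree. I'll keep harvest day as a block when testing the salt effect.
4. Freeze-dry the remaining Friday powder to constant weight and store it with desiccant, because damp powder keeps poorly. The matching profiles argue against much degradation, but re-extracting a few redried samples beside Monday's would confirm the correction.

If Friday's powder turns out to be dry, I'll check the recorded weights, blotting and watering before considering a real difference in dry matter. If it is wet but a gap survives correction, I'll compare salt with control within each harvest and treat Friday's absolute values as provisional.

For group meeting, this merits a brief methods note, with the salt effect shown before and after correction. There is no evidence of a biological harvest-day effect. From now on I'll dry to constant weight, avoid sharing runs with big wet loads and check the dry-to-fresh ratio before milling.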